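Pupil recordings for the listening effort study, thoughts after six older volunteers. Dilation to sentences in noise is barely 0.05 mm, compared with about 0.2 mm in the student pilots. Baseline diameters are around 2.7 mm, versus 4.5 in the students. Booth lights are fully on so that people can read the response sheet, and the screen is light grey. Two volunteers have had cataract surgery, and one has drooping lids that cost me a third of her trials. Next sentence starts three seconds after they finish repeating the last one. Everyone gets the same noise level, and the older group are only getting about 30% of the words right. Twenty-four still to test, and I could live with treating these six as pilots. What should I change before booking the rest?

I'll dim the booth and set the noise level individually, and treat these six as pilots. Older pupils are smaller and dilate less anyway, but 2.7 mm suggests the light is holding them near the bottom of their range. At 30% correct, people may also be giving up, which shrinks the response.

Spoken responses can replace the sheet. I'll darken the screen and adjust the lighting to put each person about midway between their dark and bright diameters, allowing five minutes to adapt. An adaptive track will find the signal-to-noise ratio for 50% of sentences correct, around where dilation peaks, and I'll add an easier condition near 80%, with about 25 sentences each.

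Three seconds is probably too short for recovery after speaking, so I'll allow six and check that the trace is flat before the next sentence. Noise will start three seconds ahead, with the last second as baseline, and the response prompt will come three seconds after the sentence ends.

Cataract surgery can alter iris movement, so I'll exclude it at booking and ask about eye drops and anticholinergic medication. For drooping lids, I'll try a lower camera angle and more breaks, with a minimum of 15 usable trials per condition.

First, I'll replot the existing data without the two surgical cases. Falling baselines would implicate the short gap, and better dilation early in the session would suggest fatigue or giving up. Then I'll bring two or three back and cross old and new lighting with old and new noise levels to see which matters. If responses remain small but clean, I'll express them relative to each person's light-to-dark range as well as in millimetres. The students will need the same revised protocol for any age comparison.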